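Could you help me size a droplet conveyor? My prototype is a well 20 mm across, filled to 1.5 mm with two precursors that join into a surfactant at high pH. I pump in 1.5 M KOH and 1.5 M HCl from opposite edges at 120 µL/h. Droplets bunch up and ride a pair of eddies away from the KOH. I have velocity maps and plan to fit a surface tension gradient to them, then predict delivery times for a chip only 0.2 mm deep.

Find out what drives the eddies before fitting, because the extrapolation depends on it. Surface tension gives a speed near Δγh/(4μL), whereas buoyancy gives Δρgh³/(48μL), for depth h, width L and viscosity μ. At fixed contrasts and width, your chip would slow the first about eightfold and the second about 400-fold. Your feeds differ by roughly 0.05 g/mL, enough for over 1 mm/s in the prototype before dilution. Your fit could therefore assign the feeds' work to the surfactant.

1. Keep depth and both feeds unchanged, and leave out each precursor in turn.
2. Compare two-minute velocity averages, and score bunching separately. Eddies surviving both omissions do not need the surfactant, even if bunching does.
3. Match the densities of feeds and bath with a solute of little surface activity. Weaker eddies would support buoyancy, which omission alone cannot establish.

Fit a surface tension gradient only to motion that demonstrably depends on the surfactant, and check it at a second depth. Otherwise your chip may gather droplets but barely transport them.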